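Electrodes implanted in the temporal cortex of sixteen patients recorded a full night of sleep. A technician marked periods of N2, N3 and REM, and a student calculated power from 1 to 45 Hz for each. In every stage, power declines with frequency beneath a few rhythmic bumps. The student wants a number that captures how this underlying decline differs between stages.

Most people would fit a straight log-log line. However, intracranial backgrounds flatten at low frequencies, approximately following P(f) = 10^b/(k + f^χ). Differentiating gives the log-log slope −χ/[1 + (f_k/f)^χ], where f_k = k^(1/χ) is the knee frequency. Lowering f_k therefore steepens the line without changing χ.

So fit the curved model, with peaks, and compare f_k as the primary outcome. Expect it lowest in N3, with χ nearly constant, sharing neither N3's broadband lead nor REM's frequent lead at 30–45 Hz. That expectation is provisional, so test χ against a preset equivalence margin.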